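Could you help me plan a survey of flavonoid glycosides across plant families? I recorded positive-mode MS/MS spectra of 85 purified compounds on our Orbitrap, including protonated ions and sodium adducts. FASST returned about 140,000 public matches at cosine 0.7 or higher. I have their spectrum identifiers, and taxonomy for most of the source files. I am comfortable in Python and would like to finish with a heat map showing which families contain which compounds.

Put most of your effort into recalculating all 140,000 scores from the original spectra. FASST compares simplified peak lists, so a hit sharing a strong aglycone fragment may score well even when its other peaks disagree. You could lose most of the table, which is far beyond what browsing mirror plots can clean up. I can't predict the loss for flavonoids, but this plan will measure it.

First, send each identifier to a spectrum resolver and save the full peak list. Leave failed retrievals out of the counts.

Next, scale query and hit intensities the same way and pair peaks within 0.02 Da, using each peak once. Sum the products of paired intensities and divide by √(Σa² × Σb²), where a and b run over all intensities in the two spectra. Be sure that unpaired peaks stay in that denominator.

Accept hits above 0.7 with three or more paired ions, then look at borderline mirror plots to tune those limits. Your sodium adducts may give only two ions and need judging by eye. Log the fraction accepted for each reference spectrum, because one overall discount would hide uneven losses.

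Then run your references against established libraries with the same limits, skipping putative entries. Sort the matches into identical compounds, equivalent ions such as water-loss fragments, isomers and different structures. Report what proportion of accepted hits comes from queries matching isomers or different structures. That gives minimum ambiguity, not a false discovery rate, since unknown compounds are missing from libraries.

Now add taxonomy and draw the heat map, stating whether cells count samples or spectra. Compare it with a map of the initial hits, and check whether the richest families were simply those measured on Orbitraps.

Empty cells may reflect noisy or mixed spectra, and filled cells are still putative. Confirm key findings by running extracts alongside your standards, looking for retention times within 0.1 minutes and, if available, collision cross sections within 2%.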